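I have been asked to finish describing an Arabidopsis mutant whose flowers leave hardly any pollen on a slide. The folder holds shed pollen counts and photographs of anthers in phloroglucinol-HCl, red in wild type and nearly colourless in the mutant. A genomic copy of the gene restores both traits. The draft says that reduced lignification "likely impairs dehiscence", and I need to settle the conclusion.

Nothing here tells me whether these anthers open or what they hold. Phloroglucinol mainly detects coniferaldehyde residues, so an almost unstained anther can keep its lignin autofluorescence and open on time while its pollen aborts. The rescue cannot decide this, since one gene can affect both traits independently. I will section stages 11 to 13 and Alexander-stain intact anthers beside wild type. Pollen held in closed or late-opening anthers would mean failed dehiscence, whereas collapsed grains in normally opening anthers would mean abortion. Until I have looked, even "likely" goes too far, and I will call the cause undetermined.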